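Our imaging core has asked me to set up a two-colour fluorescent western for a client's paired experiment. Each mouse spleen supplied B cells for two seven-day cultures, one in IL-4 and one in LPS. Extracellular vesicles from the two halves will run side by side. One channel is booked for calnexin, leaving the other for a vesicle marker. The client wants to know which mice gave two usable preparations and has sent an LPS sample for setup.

That setup sample could fool me. LPS vesicles should light up for both CD81 and CD9, so either antibody would seem fine. Their IL-4 partners, though, can be expected to show CD9 with little or no detectable CD81. CD63 is no escape, since it takes LPS plus IL-4 to make it strong.

Pairing controls for the mouse, but this difference comes from the stimulus, and swapping film for a scanner won't change what is in the vesicles. With CD81 I might lose every pair through its IL-4 half.

The free channel gets CD9, then. I'll ask for IL-4 test material as well, because the pattern is only loosely established and I don't know our scanner's detection limit for it.

Each lane will take roughly 10 µg in non-reducing buffer, with lysate and processed blank medium alongside. A pair is usable when both halves have a 22–27 kDa CD9 band clearly above the blank and neither shows the calnexin seen in lysate. A known positive will help me interpret any dark lanes.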